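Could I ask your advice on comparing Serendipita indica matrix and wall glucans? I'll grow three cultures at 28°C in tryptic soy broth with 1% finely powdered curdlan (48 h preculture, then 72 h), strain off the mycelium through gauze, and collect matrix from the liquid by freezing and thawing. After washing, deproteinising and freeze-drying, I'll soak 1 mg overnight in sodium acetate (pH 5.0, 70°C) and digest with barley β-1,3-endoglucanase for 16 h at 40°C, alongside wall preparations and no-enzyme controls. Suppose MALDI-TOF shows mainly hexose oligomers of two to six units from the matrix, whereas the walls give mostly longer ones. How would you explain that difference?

I find myself following a curdlan particle through this procedure. It is insoluble, linear β-1,3-glucan, present at 10 g per litre. The fungus may nibble at it for a few days, but I wouldn't expect it all to disappear. Being finely powdered, it slips through the gauze with the liquid, then comes down with the matrix after thawing. Water washes and deproteinisation leave it there. The 70°C soak hydrates and swells it, and then it meets an enzyme for which it is an excellent substrate.

Could there be too little to matter? Even 1% surviving would give 100 mg per litre, plausibly rivalling the matrix yield, and it should digest more readily than branched fungal glucan. The mycelium, held on the gauze and washed, would carry proportionally less. My no-enzyme controls would look clean because intact curdlan gives no small oligomers, and MALDI-TOF cannot tell which source a hexose oligomer came from.

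So I would attribute the two-to-six-unit series mainly to leftover curdlan, and would not infer a structural difference between matrix and wall. I'd regrow the fungus without curdlan, using glucose in a defined medium, and take uninoculated curdlan broth through the whole procedure. Only fragments that persist in the curdlan-free cultures should be assigned to the matrix.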